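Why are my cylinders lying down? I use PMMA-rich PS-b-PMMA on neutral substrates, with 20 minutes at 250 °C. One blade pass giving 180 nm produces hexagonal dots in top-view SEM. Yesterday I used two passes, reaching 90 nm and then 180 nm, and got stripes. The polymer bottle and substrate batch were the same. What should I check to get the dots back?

Try one pass again first. Two coats of the same polymer need not behave like one thick coat, and PS cylinders can switch from vertical to horizontal when layered. Your readings suggest that the second pass left the first largely undissolved. The likely explanation, although it is only inferred, is that each half microphase-separates before they blend. Domains then impede diffusion, so extra heating may not rescue the film.

If you need two passes, find out what 90 nm does alone and use that as your initial prediction for each half. Then check what joining changes, since even a vertical thin film may behave differently against a buried polymer boundary.

To do so, anneal both kinds of 180 nm film for around 5, 60, 300 and 1200 seconds and quench below the glass transition. Grow metal oxide in the PMMA, remove the polymer, and examine cross-sections, because stripes describe only the surface. Horizontal cylinders that appear early and persist only in the double coat suggest kinetic trapping, whether or not you see a seam.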